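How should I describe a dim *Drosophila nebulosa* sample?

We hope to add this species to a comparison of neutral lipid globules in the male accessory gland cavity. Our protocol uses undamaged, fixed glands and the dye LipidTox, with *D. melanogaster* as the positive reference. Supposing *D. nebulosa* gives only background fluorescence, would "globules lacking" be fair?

Call it unknown until you have stained punctured glands. *D. willistoni* looks nearly negative with LipidTox when its glands are whole, but its globules stain once they are opened. Should your fly do likewise, "lacking" would be wrong.

Run a few nicked and whole glands beside matching *D. melanogaster* preparations. Check with bright-field and differential interference contrast that the nicked ones keep their contents. If those stay dim, stain other opened glands with LysoTracker Deep Red, which is not lipid-specific but tests for failure of the first dye. Report no detectable neutral lipid structures only if both dyes leave retained contents dark while the reference stains. Redo anything ambiguous.

A reader asks, "Do we know why a hole makes such a difference?"

Not for certain. The gland wall probably restricts dye entry, but puncturing could instead make the dense secretion easier to stain or image. Either explanation leads to the same check. Nick the glands, and if only those stain with LipidTox, score the globules as present and keep nicking that species.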